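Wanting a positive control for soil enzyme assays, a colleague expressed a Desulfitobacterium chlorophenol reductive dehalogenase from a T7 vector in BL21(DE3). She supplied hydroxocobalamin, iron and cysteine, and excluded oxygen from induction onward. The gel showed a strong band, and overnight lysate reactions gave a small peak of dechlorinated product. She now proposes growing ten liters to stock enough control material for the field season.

Move the gene under a trc promoter and express it in DH5α before scaling up. That pairing can give severalfold more activity, even without extra B12 transport, and a strong band says nothing about cofactor loading. Next, introduce pRSFDuet carrying btuCEDFB. Although nominally dependent on T7 polymerase, which DH5α lacks, it can raise cobalt content and activity about twofold. These gains are not established for her enzyme, so she should first measure product from equal amounts of cells, matching plasmids between hosts and testing the helper against its empty vector.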